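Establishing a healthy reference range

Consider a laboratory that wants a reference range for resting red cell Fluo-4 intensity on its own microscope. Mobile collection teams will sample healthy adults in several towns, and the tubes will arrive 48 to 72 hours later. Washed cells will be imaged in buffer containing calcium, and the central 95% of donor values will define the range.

The customary shipment is heparin blood at room temperature, and its flaw is that the resting signal drifts above fresh values within three days. EDTA shares the fault. A range built this way would partly describe storage. The relative contributions of true calcium gain and altered dye behavior are still uncertain.

Collect instead into 9 mL citrate-phosphate-dextrose-adenine (CPDA) tubes, filled to the line. Keep the whole blood at 4°C and measure as early as possible, allowing no more than 72 hours.

This advice rests on simulated transport, and laboratories have not all seen the same behavior, so validate it before fieldwork. Set aside heparin and CPDA blood from several donors at 4°C and 22°C for the planned delay, mixing intermittently. Recall the donors for fresh heparin samples, and load, equilibrate and image the whole set in one run. A suitable condition keeps hemolysis near baseline and gives paired differences that are consistently small relative to the range's width.

Build the range on refrigerated CPDA once it passes, and allow ambient heparin only if it passes too.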